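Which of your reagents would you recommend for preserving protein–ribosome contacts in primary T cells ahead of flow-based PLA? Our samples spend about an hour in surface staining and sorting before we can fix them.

I don't sell reagents, but I'd use cycloheximide at 100 µg/ml from any standard supplier, combined with keeping the cells cold. It stalls elongating ribosomes on their mRNA and limits run-off, although it won't necessarily hold a loosely bound protein in place.

Make a 100 mg/ml stock in DMSO and add it at 1:1,000 for the last 5 minutes at 37 °C. Then chill the cells and include it in every staining, wash, sort and collection buffer, because its binding is reversible. Cool the sorter's sample and collection holders to 4 °C. Fix promptly in 4% methanol-free formaldehyde for 10 to 15 minutes at room temperature, and permeabilise as your antibodies require.

There are three alternatives:

- Fixing first is best for labile or phosphorylation-dependent contacts. If you don't need live cells, add a fixable viability dye, fix, and then stain with clones that tolerate formaldehyde. You may be able to gate your subsets during analysis and skip sorting.
- Magnetic negative selection before culture or stimulation lets you fix straight from the medium, and suits broad populations such as total CD4 cells.
- Emetine, at around 25 to 50 µg/ml for 5 to 15 minutes, is effectively irreversible, so it withstands sheath fluid and repeated washing. However, it can lower the PLA signal of proteins that need active translation to stay on ribosomes. A brief pulse may be fine, but test it in the pilot below before substituting it.

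Before using precious samples, split one donor's cells into immediate fixation, the cold hour with cycloheximide, and the cold hour without it. Choose whichever workflow best matches immediate fixation in the same gated population. Include single-antibody controls, plus a puromycin sample without cycloheximide to test dependence on intact polysomes.

Avoid leaving the cells warm in inhibitor for the hour or raising the dose, since that changes signalling and ribosome loading and can cost you signal. If treated cells read low, blot for phosphorylated and total eIF2α to check for initiation arrest. Resting T cells translate very little, so activated cells make a useful positive control. Start with about a million cells per condition if you can, because the PLA washes lose plenty.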